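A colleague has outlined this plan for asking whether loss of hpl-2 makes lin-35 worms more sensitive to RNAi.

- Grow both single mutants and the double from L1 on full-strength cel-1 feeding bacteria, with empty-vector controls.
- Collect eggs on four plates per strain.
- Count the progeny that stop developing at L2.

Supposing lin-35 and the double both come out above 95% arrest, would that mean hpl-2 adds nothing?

Review: No. An assay that already arrests nearly every lin-35 larva leaves the double no room to score higher. Replace the feeding plan with this whole protocol.

Seed plates with OD600-matched cel-1 and vector cultures, mixed 2:1 by volume. Rear the worms on OP50 at 20°C and give first-day gravid adults the mixture for 24 hours. Let them lay for 4 hours on fresh plates of the same food, then remove them. Keep the progeny at 20°C and score each strain when its vector control reaches adulthood.

The change looks mild, but expect lin-35 arrest to fall to about 5%. Do not push it back toward the customary 50%. Roughly half of the lin-35; hpl-2 larvae still arrest, clearly more than in either single mutant.

Dilution probably contributes to the drop, although the shorter, later feeding may explain much of it, so adopt both changes. If adjustment is needed, first compare 100%, 67% and 25% cel-1 with vector on one schedule. Proceed with the weaker assay, and include the double from the start.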